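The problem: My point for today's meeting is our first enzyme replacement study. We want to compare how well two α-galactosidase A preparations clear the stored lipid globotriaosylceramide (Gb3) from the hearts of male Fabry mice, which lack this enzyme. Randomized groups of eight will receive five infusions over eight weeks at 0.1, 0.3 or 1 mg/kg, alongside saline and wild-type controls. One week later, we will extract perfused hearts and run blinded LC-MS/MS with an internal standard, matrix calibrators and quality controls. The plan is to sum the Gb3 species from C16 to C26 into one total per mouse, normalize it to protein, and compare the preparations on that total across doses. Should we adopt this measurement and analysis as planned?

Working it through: The comparison would mislead if something other than cardiac Gb3 clearance differed between the preparation groups and moved the summed signal.

Summation is the first candidate. Gb3 species differ in chain length, abundance and mass spectrometric response, so a total is weighted toward the abundant, readily detected ones. However, both preparations remove the same terminal galactose, and the same species are measured in every mouse. Unequal response could shift the absolute total somewhat, but reversing the ranking would require the preparations to leave markedly different species mixtures. Nothing stated suggests that, and the calibrators, internal standard and quality controls cover ordinary analytical variation.

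The preparations may also differ in glycosylation, which is known to govern lysosomal enzyme uptake and distribution among cell types. They may differ in activity per milligram, or in the antibodies provoked by five infusions. Each could change the result, but would do so by changing how much lipid a given dose actually clears. These are possible explanations for a difference in performance, and they do not invalidate a question asked about the whole heart.

Circulating lipid could contaminate the tissue measurement, but perfusion removes most of it. Residual enzyme could in principle digest Gb3 after collection, but a week has elapsed since dosing and solvent extraction stops its activity. That week also permits some reaccumulation, over an identical interval in all groups. Protein normalization would mislead if treatment substantially changed cardiac protein content, which is unlikely between randomized groups over eight weeks.

Finally, both preparations might reach the floor at a high dose and appear equal. The tenfold dose range makes that unlikely throughout, and the saline and wild-type groups show where each response lies. Eight mice per group may miss a small difference, but one total per animal uses them more efficiently than many correlated tests of individual species.

None of these possibilities gives a good reason to alter the design, and confidence is reasonably high that the total answers the question posed. The meeting should adopt the measurement and analysis as planned.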